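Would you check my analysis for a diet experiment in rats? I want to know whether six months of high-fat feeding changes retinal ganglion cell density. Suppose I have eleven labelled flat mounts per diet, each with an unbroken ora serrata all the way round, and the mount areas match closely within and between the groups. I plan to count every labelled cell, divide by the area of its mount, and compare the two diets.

Your analysis is sound as planned. Whole-mount density becomes misleading when some preparations include more of the outer retina than others. Because that zone is thinly populated in rats, a mount that lacks it has an inflated average, and you would then need to align the maps on the optic disc and compare the area they have in common.

With an unbroken ora serrata on every mount and matching areas, your groups already cover the same retina. A density difference could not be put down to unequal periphery. Cropping would gain you nothing, and could discard tissue in which the diet has an effect.

Trace each outline with the gaps of the relief cuts excluded, and count with the same settings throughout while blind to diet. Divide each total by its traced area, giving one value per rat. Mention the rims and areas in your methods so that readers can see the mounts were comparable. Then compare whole-mount density between diets with a two-sample test, and report the difference and its confidence interval.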